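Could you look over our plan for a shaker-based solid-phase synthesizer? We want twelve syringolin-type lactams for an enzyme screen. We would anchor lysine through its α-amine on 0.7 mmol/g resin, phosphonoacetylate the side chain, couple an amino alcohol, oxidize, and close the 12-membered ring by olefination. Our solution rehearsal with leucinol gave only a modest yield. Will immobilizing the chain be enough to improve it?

Do not rely on immobilization alone. Your precursor keeps two secondary amides, and such chains often close poorly. Move the anchor to the lysine ε-nitrogen and use a dimethoxybenzyl-type linker, which plays the part of a temporary 2,4-dimethoxybenzyl (Dmb) group.

Load Nα-Cbz-lysine onto the aldehyde form of the linker by reductive amination. Only then phosphonoacetylate that nitrogen, couple the amino alcohol, oxidize and cyclize.

Avoid anchoring through the amide between lysine and the amino alcohol. Bulk beside the aldehyde can stop closure entirely, probably by obstructing attack, although the evidence for this is narrow and comes from solution chemistry.

Try a loading near 0.25 mmol/g, and still expect roughly one dimer for every two monomers. Resin type may matter as well as loading, so examine a test cleavage by LC-MS before committing all twelve.

If that loss is unacceptable, work in solution with Dmb on the ε-nitrogen. Add the aldehyde over two hours to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, reaching about 5 mM, and stir overnight.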